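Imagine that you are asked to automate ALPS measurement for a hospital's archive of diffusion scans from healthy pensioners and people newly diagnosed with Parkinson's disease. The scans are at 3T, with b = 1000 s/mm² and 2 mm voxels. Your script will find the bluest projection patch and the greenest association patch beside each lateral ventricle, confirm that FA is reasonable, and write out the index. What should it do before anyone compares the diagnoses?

It should choose its regions twice. With small, hand-placed regions in people like these, going by colour gives an index about 0.1 higher than steering clear of strongly unequal radial diffusion. Your FA check would miss that, since mean FA hardly moves. Hidden left–right fibres are one possible cause. Automated placement is untested, so have the script find out whether it is affected too.

At each voxel, divide the middle eigenvalue by the smallest. Black out anything above 1.8 on a copy of the colour map. Select 2 × 2 voxel regions on the original, then select them again on the copy, avoiding black. For each set, compute (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc), with x running left–right.

Now count, by diagnosis, the black voxels inside the original regions. If there are hardly any, keep the original index. Otherwise, output both, and run a multi-fibre model on a few scans. If left–right fibres cluster in the black voxels, lead with the masked index. Failing that, publish it alongside as a sensitivity analysis.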